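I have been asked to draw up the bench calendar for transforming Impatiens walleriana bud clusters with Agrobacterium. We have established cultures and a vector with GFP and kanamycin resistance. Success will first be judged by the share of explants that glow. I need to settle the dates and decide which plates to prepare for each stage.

The date that matters most is the move to antibiotics. Habit says day two or three, but that would leave me with few transformants or none, since this material needs six to seven days with the bacteria. I am writing down day six. To get there without overgrowth, I will use plain filter paper with only about 40 µL of inoculation medium per dish, which buys up to ten days. This timing is not widely confirmed, so I will bracket it with earlier and later transfers and compare fluorescence and regeneration.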